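The spikes on HIV each hold three copies of a sugar-coated subunit, gp120. Researchers use single copies to pull antibodies from plasma and infer their targets. Antibodies against one sugar site often resist removal and get credited to other sites, possibly because they bind the assembled spike better.

Cancer biologists simplify too, testing the gene activator EWS/FLI on a DNA repeat cut out of its promoter. A mutant can fail there while activating the complete promoter, where adjacent proteins may assist it. The mechanisms may differ, but both excised parts underreport what happens in the whole.

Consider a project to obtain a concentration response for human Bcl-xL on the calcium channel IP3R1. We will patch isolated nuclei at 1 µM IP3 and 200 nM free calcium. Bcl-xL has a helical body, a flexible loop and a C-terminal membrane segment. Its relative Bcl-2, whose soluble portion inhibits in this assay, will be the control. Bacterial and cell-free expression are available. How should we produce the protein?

Choosing construct boundaries decides how much native context survives, and lost context can mean lost contacts or alignment. Bcl-xL's soluble portion would be our lone subunit or excised repeat, separated from a membrane that may present it to the channel. Its curve could be flat, wrongly suggesting that there is no direct regulation.

Analogy cannot tell us which relative will suffer. The available recordings, though few, indicate that purified Bcl-xL needs its anchor and Bcl-2 does not. Therefore produce residues 1–233, for example from inclusion bodies or by cell-free synthesis into nanodiscs. Establish by intact mass that the tail has not been clipped. Next test it independently on membranes, because anchorless protein is helical and more stable, yet fails to protect liposomes at 500 nM. With 100 nM Bax and 20 nM cBid, a sound preparation should halve dye release near 20 nM. Take that preparation to the channel at 0.1, 0.3 and 1 µM.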